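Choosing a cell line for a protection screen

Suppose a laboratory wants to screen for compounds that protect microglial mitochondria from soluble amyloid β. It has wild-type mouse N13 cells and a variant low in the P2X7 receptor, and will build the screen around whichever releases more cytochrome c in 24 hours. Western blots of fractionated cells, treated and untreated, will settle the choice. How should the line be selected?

Selection should rest on what leaves the mitochondria. Wild-type cells lose roughly a third more cytochrome c yet hold slightly less in their cytosol, so cytosolic blots can send the screen to the wrong line. Export in microvesicles is the likely reason, although leakage and debris from injured cells remain possible.

A reasonable calculation for each line is 100 × (1 − treated/untreated), using mitochondrial cytochrome c normalised to VDAC, provided treatment leaves VDAC unchanged. Degradation or reduced synthesis may contribute to this figure. Build the screen on the line with the greater mitochondrial loss.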